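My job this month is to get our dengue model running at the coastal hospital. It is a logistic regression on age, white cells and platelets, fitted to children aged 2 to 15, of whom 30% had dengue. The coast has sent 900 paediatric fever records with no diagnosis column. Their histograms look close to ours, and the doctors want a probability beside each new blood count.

What I lack is the coastal prevalence, and it has to come from confirmed diagnoses. Expectation-maximisation is tempting, but a different analyser or later presentation could shift the scores, and it would read that as a change in dengue frequency. Close histograms cannot exclude this. Averaging the predictions would pull me towards our own 30%.

I will ask for representative recent laboratory records or, failing that, tests on 400 consecutive febrile children aged 2 to 15, whatever their scores. That fixes prevalence π to about ±5 points. Meanwhile, I will mark the outputs uncalibrated and see which decisions change over plausible rates.

Each prediction p then becomes q through logit(q) = logit(p) + logit(π) − logit(0.30), with logit meaning log odds. Improvement is not guaranteed, so I will compare deviance and calibration plots on held-out confirmed children, and refit the intercept and slope if necessary. The doctors and I will choose a coastal cut-off and revisit π when the season turns.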